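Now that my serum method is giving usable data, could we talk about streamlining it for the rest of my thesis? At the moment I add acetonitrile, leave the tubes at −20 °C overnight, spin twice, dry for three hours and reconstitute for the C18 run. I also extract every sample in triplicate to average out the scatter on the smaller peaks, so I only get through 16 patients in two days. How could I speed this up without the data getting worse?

I'd acidify the serum before adding acetonitrile and aim for one extraction per patient. Neat acetonitrile may be trapping protein-bound metabolites unevenly, causing the scatter that your triplicates are averaging out. Acid probably releases them, and can strengthen peaks and reduce scatter, the latter mainly in positive mode.

- Vortex 50 µL serum with 5.6 µL of 10% aqueous formic acid (1% final) for 30 seconds. Keep on ice for a short, fixed time, add 220 µL cold acetonitrile with internal standards and vortex immediately. Treat blanks and QCs identically.
- Replace the overnight hold with 30 minutes at −20 °C.
- Spin once at about 15,000 g for 10 to 15 minutes at 4 °C, leaving some liquid above the pellet.
- Try injecting 2 µL directly. If early peaks distort or small ones disappear, dry just 100 µL and reconstitute as usual.

Acid can cost you some amino acids and acid-labile compounds, so check your priority analytes. The alternative is 200 µL cold methanol per 50 µL serum, without acid.

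Test this first with six preparations of pooled serum by each method, plus six injections of one extract. Switch if the small peaks' CVs from single extractions match or beat those of your triplicate averages (roughly the old single-extraction CV divided by 1.7). If repeat injections scatter just as much, the limit is signal or integration, so keep the drying step and concentrate more.

The same 48 tubes could then cover about 40 patients plus pooled QCs, a blank and a few duplicates, prepared in a day.

Adding acid or changing solvent will shift relative peak areas, so switch between studies. For a cohort already under way, either re-extract the earlier samples or finish with the current method.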